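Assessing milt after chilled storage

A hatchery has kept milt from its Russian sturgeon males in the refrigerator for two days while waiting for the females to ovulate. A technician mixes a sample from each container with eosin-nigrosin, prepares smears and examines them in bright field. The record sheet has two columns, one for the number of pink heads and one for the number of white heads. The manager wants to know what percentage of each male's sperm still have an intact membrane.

Eosin-nigrosin suits this task, and the smears can be scored in the ordinary way.

Eosin does cause trouble when Russian sturgeon sperm are stained for size or shape. Used alone for long enough, it swells the heads, as Diff-Quik does, so measurements come out too large. Work that requires head and tail dimensions therefore calls for Spermac. Here, however, the sheet records only colour. The result depends on whether the membrane keeps dye out, and no length or width enters the calculation.

Keep the interval between mixing and smearing the same for every sample, and dry the slides promptly. Move across each smear systematically so that no field is counted twice, and score about 200 cells. Count white heads as intact and pink heads as damaged, then calculate:

Intact cells (%) = 100 × white heads / (white heads + pink heads).

Report the percentage for each male together with the number of cells counted. The slides already prepared will answer the manager's question.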